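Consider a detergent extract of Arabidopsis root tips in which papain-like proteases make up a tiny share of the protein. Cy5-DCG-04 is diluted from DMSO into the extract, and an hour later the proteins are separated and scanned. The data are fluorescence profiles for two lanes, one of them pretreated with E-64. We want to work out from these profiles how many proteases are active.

At each position, signal = protease labelling + background labelling. Each term scales roughly with protein abundance times reactivity towards the probe. When proteases are scarce, even weak reactions with plentiful proteins can dominate. E-64 removes only the first term, leaving a small difference between large, noisy numbers. Extra probe can increase both terms. We therefore need better selectivity, which hydrolysing the probe's ethyl ester to the acid can provide. Incubate it for one hour in 10 mM NaOH and 10% DMSO, label at 1 µM and count competed bands. The gain is unquantified, so verify it against untreated probe.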